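A toxicologist who sees brisk ciliary beating across a fair area of an airway culture naturally assumes that the tissue is alive. Both frequency and area, however, can stay substantial after most cells have died. They are extracted from the same changes in image brightness, which drifting debris or detached cells may also produce.

A cell biologist may likewise take the disappearance of two damage markers, 53BP1 and γH2AX, as proof that broken DNA is mended. In some mutants both vanish while the breaks persist, possibly because their common signalling pathway falters. In each field, two apparent witnesses have only one source.

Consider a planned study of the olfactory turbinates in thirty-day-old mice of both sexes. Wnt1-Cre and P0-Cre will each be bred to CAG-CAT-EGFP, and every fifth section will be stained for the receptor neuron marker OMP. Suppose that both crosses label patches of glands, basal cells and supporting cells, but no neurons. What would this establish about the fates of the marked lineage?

The drivers are the two witnesses, and the reporter is their source, like the video or the signalling pathway. A cell turns green only if that transgene recombines and remains detectably expressed. Failure of either step in neurons would make the lineage look non-neuronal in both crosses.

The result would therefore leave neuronal fate open. CAG-CAT-EGFP can miss postnatal receptor neurons with either driver, whereas ROSA26-lacZ labels a subset with P0-Cre. Silencing is a plausible but unproven explanation, and mixed results among laboratories make a local test necessary.

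Breed the same driver to ROSA26-lacZ, which differs in locus and promoter, and detect both reporters by antibody. Measure the labelled fraction of OMP-positive cells at thirty days after germline recombination. Since this tests only expression, establish also that the reporter recombines when the driver acts before interpreting unlabelled neurons.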